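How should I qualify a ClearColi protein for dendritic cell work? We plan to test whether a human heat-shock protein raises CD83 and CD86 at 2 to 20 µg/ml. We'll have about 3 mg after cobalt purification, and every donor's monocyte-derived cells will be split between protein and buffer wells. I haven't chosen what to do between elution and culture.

Donor variation is the familiar headache, but your paired wells handle it.

Be careful about what will count as clean, because an assay that adds a prerequisite hides everything lacking it. Yeast binding tests scored by growth can miss genuine partners that are rapidly degraded, probably because abundance is needed too.

The customary TLR4 assay makes one receptor the prerequisite. ClearColi preparations can pass it while containing other stimulants, probably TLR2-activating lipoproteins, whose effects you would attribute to your protein.

Use polymyxin B resin regardless of any TLR4 result, as it greatly reduces that activity. Dialyse into PBS at 1 mg/ml, reserve a sample, and mix with 200 µl of washed resin per milligram for 8 hours at room temperature. Filter, remeasure, and compare both samples dose for dose on THP-1 reporters with added TLR4, MD2 and CD14. Without those genes, even lipopeptide-sensitive cells may barely respond. Aim for baseline at 20 µg/ml, and include an identically processed empty-vector preparation in the dendritic cell experiment.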